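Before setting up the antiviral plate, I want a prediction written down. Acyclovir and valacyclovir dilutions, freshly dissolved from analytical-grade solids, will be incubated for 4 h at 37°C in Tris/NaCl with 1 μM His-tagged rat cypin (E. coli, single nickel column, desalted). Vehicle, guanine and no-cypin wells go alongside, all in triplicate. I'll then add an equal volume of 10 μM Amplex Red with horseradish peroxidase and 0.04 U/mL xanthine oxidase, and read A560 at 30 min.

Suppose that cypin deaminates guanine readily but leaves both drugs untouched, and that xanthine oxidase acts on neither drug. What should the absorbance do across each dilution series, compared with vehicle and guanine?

Colour depends on a chain of reactions. Cypin converts guanine to xanthine, xanthine oxidase converts that to uric acid while generating peroxide, and horseradish peroxidase uses the peroxide to turn Amplex Red into resorufin. If neither enzyme acts on the drugs, the chain never starts. Some valacyclovir may hydrolyse during the four hours, but that gives acyclovir and valine, which do not feed it either. Neither drug absorbs at 560 nm.

Could peroxide or enzymes carried through a single nickel column produce colour anyway? Extra peroxidase would add little, because horseradish peroxidase is already supplied and peroxide is the limiting ingredient. Desalting removes small molecules from the protein preparation, and any remaining background is the same in vehicle and drug wells, since they receive the same amount of cypin. It could shift the baseline but would not create a dose response. Peroxide from the drugs would scale with dose, but fresh solutions of analytical-grade solids are an unlikely source of the roughly micromolar amounts needed, and the no-cypin wells would reveal it. These possibilities do not change the prediction.

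Guanine with cypin should generate ample xanthine in four hours. After mixing, Amplex Red is at 5 μM, which caps the resorufin signal at roughly 0.3 absorbance units per centimetre, or about 0.1 to 0.2 in a typical well. The positive control will therefore be modest in absolute size but clearly above background, and it will stop rising with guanine once the dye is used up. Guanine without cypin should remain near the blank.

The prediction is that A560 will be flat across both the acyclovir and valacyclovir dilution series, matching vehicle within replicate scatter, with or without cypin. Only the wells containing both guanine and cypin should show a clear increase.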